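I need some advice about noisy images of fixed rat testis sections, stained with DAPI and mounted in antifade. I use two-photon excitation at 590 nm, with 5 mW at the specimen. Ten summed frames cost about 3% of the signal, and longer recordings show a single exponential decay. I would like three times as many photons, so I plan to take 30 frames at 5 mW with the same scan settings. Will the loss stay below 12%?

A rushed estimate might treat three times the photons as three times the power and predict far too much fading. Your plan only lengthens the exposure, so the ordinary decay calculation applies.

Power exponents matter when the power changes. In that situation, assuming cubic bleaching can overstate the cost for fixed DAPI near 590 nm, whose exponent appears to be no higher than 2. You are staying at 5 mW with the same scan, so the power ratio is 1 and your measured rate holds whatever the exponent is.

The rate is k = −ln(0.97)/10, or about 0.003 per frame. Thirty frames lose 1 − exp(−30k), which is about 9% and within your limit. Because the later frames are slightly dimmer, you will collect about 2.9 times your present counts. That improves the shot-noise-limited signal-to-noise ratio about 1.7 times.

Go ahead with 30 frames on fresh fields, or 31 if you want to come closer to triple the counts. Keep focusing brief, since it adds exposure. You do not need a power series for this change.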